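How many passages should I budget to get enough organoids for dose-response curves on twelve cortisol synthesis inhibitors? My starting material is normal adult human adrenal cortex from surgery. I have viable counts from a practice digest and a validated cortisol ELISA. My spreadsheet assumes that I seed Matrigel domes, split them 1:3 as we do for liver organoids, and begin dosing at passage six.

Budget three at most, and drop the domes. In Matrigel these cells tend to grow adherently, and most disappear at passaging, leaving little to dose. They build organoids by aggregating, which gel probably impedes. Seed about 30,000 per well, without matrix, in low-adhesion 24-well plates. Measure expansion at each split as cells recovered divided by cells seeded. Divide your required cell number by the product of those factors to estimate the starting number, allowing for donor variation. Evidence is still sparse, so check any matrix you want on spare cells by comparing recovery after passaging.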